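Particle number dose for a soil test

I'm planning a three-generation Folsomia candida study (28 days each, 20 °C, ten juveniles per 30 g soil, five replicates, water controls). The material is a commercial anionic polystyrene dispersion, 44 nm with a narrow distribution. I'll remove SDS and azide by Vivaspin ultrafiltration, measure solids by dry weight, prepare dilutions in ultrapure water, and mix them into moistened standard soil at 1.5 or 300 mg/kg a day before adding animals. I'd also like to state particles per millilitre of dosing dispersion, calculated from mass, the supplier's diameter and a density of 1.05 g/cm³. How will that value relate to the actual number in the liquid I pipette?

Let's start with one sphere. At 44 nm and 1.05 g/cm³, it weighs about 4.7 × 10⁻¹⁷ g, giving us 2.1 × 10¹³ particles per milligram. Because we measure solids after ultrafiltration, membrane losses are already accounted for, and the removed SDS and azide aren't weighed as polymer.

Could stripping the surfactant clump the particles? To halve our count, we would need the average particle to end up in a pair. Anionic polystyrene normally carries bound charged groups that remain after washing, and ultrapure water lengthens the range of their repulsion. Provided we don't spin the retentate dry, extensive clumping is unlikely, and a quick light-scattering comparison with the stock would confirm that. Aggregation in soil is much likelier, but happens after pipetting.

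Then we have the diameter, which enters as a cube. A 5% error gives roughly 15% in number, and a hydrodynamic diameter would make us undercount slightly. A narrow distribution adds little: a 10% spread around the number mean changes the result by only about 3%.

So we should expect the calculated value to be close to the actual number in the dosing liquid, roughly within 10–30%, with diameter the main uncertainty. We multiply the measured mg/mL by 2.1 × 10¹³, apply the dilution factor, and report it as a calculated concentration. For 30 g of soil on the same mass basis as the doses, we add about 9.6 × 10¹¹ particles at the low dose and 1.9 × 10¹⁴ at the high dose.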